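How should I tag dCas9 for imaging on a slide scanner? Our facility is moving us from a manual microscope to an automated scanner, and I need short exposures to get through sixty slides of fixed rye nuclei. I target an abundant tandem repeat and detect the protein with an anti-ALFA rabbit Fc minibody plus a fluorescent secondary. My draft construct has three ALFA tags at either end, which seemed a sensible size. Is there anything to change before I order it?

Order six ALFA tags at each end. Expect roughly twice the signal of your draft, and since the gain comes from the stain itself, it should carry over to a scanner.

Short arrays feel safer for dCas9, but with two antibody layers, brightness roughly doubles from three tags in total to six, and again from six to twelve. The trend does not continue to twelve at each end, where labelling weakens and background climbs, possibly because dCas9 is impaired. Short linkers add nothing measurable, and sharing the tags between the ends helps only slightly.

1. Build, from the N terminus, six ALFA tags, dCas9, six ALFA tags and a histidine tag. Put five-residue glycine-serine linkers between the ALFA copies.
2. Assemble the ribonucleoprotein with Atto550-labelled tracrRNA. Bind it to the nuclei, wash, post-fix and block as for ordinary CRISPR-FISH.
3. Incubate with minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber.
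4. Give the slides three five-minute PBS washes.
5. Incubate with Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C, and wash again.
6. Dehydrate, air-dry and mount with DAPI.
7. Scan a pilot slide and confirm that green and red foci coincide. Titrate both antibodies against a no-guide control, since these dilutions are workable starting points.

If you compare constructs, match protein concentrations and scanner settings, and calculate (green foci − green background) / (red foci − red background) for 25 to 50 nuclei each. Take background from inside the nucleus, away from the foci. Look at raw brightness and background too, because a protein that binds poorly can still give a good ratio.

The evidence is narrow, covering only an abundant plant centromere repeat in fixed nuclei. Longer linkers and totals between twelve and twenty-four are untested, so let your pilot slide set the exposure.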